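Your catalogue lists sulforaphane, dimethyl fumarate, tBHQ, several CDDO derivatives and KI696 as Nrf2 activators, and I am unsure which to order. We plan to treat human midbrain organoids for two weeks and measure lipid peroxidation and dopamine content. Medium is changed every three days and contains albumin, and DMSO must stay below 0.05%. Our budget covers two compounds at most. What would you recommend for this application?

I would order KI696 and CDDO-methyl ester (bardoxolone methyl).

KI696 is the best fit because it blocks Keap1 binding to Nrf2 non-covalently, avoiding the thiol reactivity that could confound your lipid peroxidation and dopamine measurements. Start around 1 µM. CDDO-methyl ester acts through Keap1 cysteines, so agreement between the two makes a stronger case for Nrf2. Try 10 to 100 nM, watching for toxicity, as its window is narrower.

The others suit your schedule less well. Sulforaphane reacts with thiols and proteins in medium, and dimethyl fumarate hydrolyses, so both would give pulses of exposure. tBHQ can redox cycle, stress neurons and disturb both readouts. Choose dimethyl fumarate as the second compound only if its clinical use matters to you and you can dose daily.

Albumin can lower free concentrations, so first run a one-week pilot in your complete medium with KI696 at 0.3, 1 and 3 µM and CDDO-methyl ester at 10, 30 and 100 nM. Measure NQO1 expression 24 and 72 hours after a feed, check viability, and take the lowest dose that sustains induction. An activator's own oxidative stress may offset its benefit, so add the stress gene JUN to the qPCR and, at similar NQO1 induction, favour the treatment that raises it least.

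Single-use 5,000-fold stocks keep DMSO at 0.02%, which you should match in controls. At harvest, normalise dopamine to protein and check TH in parallel, since organoids vary considerably in dopaminergic content.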